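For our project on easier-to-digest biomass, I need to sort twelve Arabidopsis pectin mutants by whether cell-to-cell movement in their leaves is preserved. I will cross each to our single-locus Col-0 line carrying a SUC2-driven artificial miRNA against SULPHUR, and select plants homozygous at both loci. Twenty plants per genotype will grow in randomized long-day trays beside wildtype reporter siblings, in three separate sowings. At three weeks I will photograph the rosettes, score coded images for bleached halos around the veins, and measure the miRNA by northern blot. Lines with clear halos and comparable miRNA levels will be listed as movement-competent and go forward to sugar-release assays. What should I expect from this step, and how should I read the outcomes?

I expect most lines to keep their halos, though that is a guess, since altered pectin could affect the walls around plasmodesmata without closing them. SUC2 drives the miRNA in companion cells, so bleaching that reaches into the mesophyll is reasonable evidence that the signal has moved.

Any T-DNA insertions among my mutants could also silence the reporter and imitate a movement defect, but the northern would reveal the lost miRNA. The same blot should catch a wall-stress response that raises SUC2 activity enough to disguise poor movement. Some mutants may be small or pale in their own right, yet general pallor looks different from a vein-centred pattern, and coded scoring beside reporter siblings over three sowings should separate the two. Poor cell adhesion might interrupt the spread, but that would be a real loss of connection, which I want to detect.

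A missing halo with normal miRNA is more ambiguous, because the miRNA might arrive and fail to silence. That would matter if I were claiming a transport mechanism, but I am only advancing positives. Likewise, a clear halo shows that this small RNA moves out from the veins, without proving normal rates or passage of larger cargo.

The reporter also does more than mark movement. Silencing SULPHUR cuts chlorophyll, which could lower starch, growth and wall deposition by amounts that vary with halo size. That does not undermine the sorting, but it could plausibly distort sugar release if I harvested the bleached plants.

Reporter-free seed will solve that for the sugar assays. The list itself raises a different question, which is whether the route I am scoring represents the leaf connections I want to certify. A signal made in companion cells can be delivered through the phloem and bleach tissue beside veins without crossing between epidermis and mesophyll. Those separate layers are joined by plasmodesmata formed across existing walls, a process that altered pectin could plausibly disturb. I cannot predict which mutants are affected, but such a defect could leave both the halo and the northern looking acceptable.

I will read a clear halo only as evidence of spread near veins. Each line will also get a coded assay of carboxyfluorescein movement from the upper to the lower leaf surface, using age-matched leaves beside wildtype siblings. Those with comparable transfer will be listed as movement-competent and grown without the reporter for sugar release. Those with consistently poorer transfer will be held back as probably impaired, however clear their halos.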